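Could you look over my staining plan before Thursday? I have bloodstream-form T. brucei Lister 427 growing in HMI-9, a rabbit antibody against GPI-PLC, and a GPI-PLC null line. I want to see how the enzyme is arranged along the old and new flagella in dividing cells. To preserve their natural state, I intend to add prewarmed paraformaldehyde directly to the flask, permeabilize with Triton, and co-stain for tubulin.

Chill and wash the cells before you fix them. Warm fixation can erase GPI-PLC staining while tubulin looks perfect, apparently because the variant surface glycoprotein coat becomes cross-linked over the enzyme. Triton will not reopen it.

1. Immediately dilute the culture with five volumes of ice-cold PBS, pH 7.5, containing 10 mM glucose and 40 mM sucrose. Glucose guards against coat shedding.
2. Spin at 4°C, wash out the serum with more cold buffer, and resuspend gently on ice.
3. Add an equal volume of ice-cold 6% paraformaldehyde and leave for 10 minutes at 0°C.
4. Give two cold washes and attach the cells to poly-lysine coverslips.
5. At room temperature, block for an hour in 5% BSA with 0.1 M methylamine, then stain. Include 0.1% Triton for the tubulin co-stain.

Look for a patchy line beside the flagellar attachment zone, absent from your null. Support for the temperature effect is only qualitative, so check your antibody on a warm-fixed aliquot at the same exposure.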